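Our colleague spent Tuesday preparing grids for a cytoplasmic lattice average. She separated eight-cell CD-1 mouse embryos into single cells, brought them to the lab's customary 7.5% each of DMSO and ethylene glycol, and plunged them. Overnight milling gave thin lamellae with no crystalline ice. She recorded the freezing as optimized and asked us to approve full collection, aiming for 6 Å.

Tomographic contrast comes from protein scattering differently from its solvent, and cryoprotectant narrows that difference, making alignment harder. Her ice check shows only that she used enough. That dose suits whole embryos and is about three times what these cells require.

She should refreeze well-separated cells after 3 minutes in 1.75% of each agent and 3 minutes in 2.33%. The latter vitrifies reliably, whereas 1.75% alone does not. Before collecting, she should test either side of 2.33% on her plunger and keep the lowest dose that consistently gives vitreous lamellae.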